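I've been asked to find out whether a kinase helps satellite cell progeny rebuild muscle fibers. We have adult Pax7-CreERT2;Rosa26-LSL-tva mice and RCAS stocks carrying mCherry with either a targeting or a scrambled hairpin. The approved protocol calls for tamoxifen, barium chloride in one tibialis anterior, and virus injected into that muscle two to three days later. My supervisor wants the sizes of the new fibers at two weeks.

My first question is whether the virus will reach its targets without spoiling the measurement. That becomes difficult when the subject is quiescence, because RCAS prefers cycling cells and injury ends the resting state. For such a project, I would leave the muscle alone and give concentrated virus by tail vein on three consecutive days. I would also check the labeling first, since that route has a mixed record among labs.

Here, though, the subject is repair. Barium chloride is part of the question, and satellite cells will be proliferating strongly when the virus arrives. Local injection is appropriate, so I'll follow the protocol as written.

1. I'll confirm in cultured TVA-expressing myoblasts that the hairpin lowers the kinase, and match the titers of the two stocks.
2. I'll assign mice to groups at random and give tamoxifen to switch on the receptor. A few animals without TVA will show me the background.
3. I'll injure the muscle under anesthesia, with the approved pain relief, and inject virus two to three days afterward. Timing and volume will be identical between groups.
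4. I'll look at a few muscles around day five to make sure that mCherry is present throughout the damaged region.
5. At two weeks, I'll fix and section the remaining muscles and image mCherry, laminin and nuclei.
6. With the groups concealed, I'll measure the cross-sectional area of red fibers with central nuclei, sampling the same level of each muscle. I'll summarize each animal separately and treat the mouse as the replicate.

Plenty of MyoD early on and many red fibers later are expected in the controls, because both accompany regeneration. Smaller labeled fibers after knockdown would support a role for the kinase in repair. Each fiber mixes nuclei from infected and uninfected cells, however, so I'll be cautious about interpreting a negative result.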